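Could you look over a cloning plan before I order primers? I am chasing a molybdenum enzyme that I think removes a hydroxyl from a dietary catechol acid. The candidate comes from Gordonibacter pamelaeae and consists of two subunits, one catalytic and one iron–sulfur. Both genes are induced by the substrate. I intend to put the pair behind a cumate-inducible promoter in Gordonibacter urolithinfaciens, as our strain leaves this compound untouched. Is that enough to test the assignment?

Yes, that is the right first construct. A subunits-only insert causes trouble when an Eggerthella-type dehydroxylase is moved into Gordonibacter. Those enzymes depend on accessory genes from their own cluster, some with unhelpful annotations, so the whole co-induced region has to travel with them. Your candidate is a two-subunit Gordonibacter enzyme, and that type can be expressed without transferring such a set.

Go ahead as follows.

1. Clone both genes in their native order, each with a ribosome-binding site, and verify the plasmid by sequencing.

2. Introduce it into your host, and prepare an empty-vector strain alongside it.

3. Grow both anaerobically, add cumate and substrate, and include uninoculated medium to reveal any chemical loss of the catechol. Use the donor strain as a positive control.

4. Identify the product by LC–MS/MS against a standard, since seeing the protein would not prove that it works.

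Product that appears with your two genes and is absent with the empty vector supports the assignment. You can order the primers as planned.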